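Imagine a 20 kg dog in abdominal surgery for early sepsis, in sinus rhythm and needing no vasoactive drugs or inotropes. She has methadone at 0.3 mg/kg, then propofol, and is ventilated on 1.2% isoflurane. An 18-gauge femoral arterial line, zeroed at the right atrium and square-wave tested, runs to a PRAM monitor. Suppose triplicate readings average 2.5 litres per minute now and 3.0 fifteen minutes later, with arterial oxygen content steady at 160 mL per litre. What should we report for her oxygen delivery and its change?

Oxygen delivery is cardiac output multiplied by arterial oxygen content. With content steady, the uncertainty lies mainly in the flow that PRAM infers from the pressure waveform.

The catheter, tubing and flush fluid can damp or exaggerate that waveform, but an 18-gauge femoral line with a satisfactory square-wave test makes substantial distortion unlikely. Zeroing deals with hydrostatic offset. Methadone can slow the heart and ventilation varies stroke volume, but sinus rhythm and averaged readings limit their effect on the measurement.

Propofol, isoflurane and sepsis also lower vascular tone, which could bias a waveform estimate. A constant proportional bias would alter the absolute values while leaving the percentage change intact. To erase the rise, the bias would have to shift by about 20% within fifteen minutes. That is conceivable with severe vasoplegia or a vasopressor bolus, but unlikely with modest, steady anaesthesia and no need for circulatory drugs. The outputs, 125 and 150 mL/kg/min, are also physiologically plausible.

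The report should give an oxygen delivery of 400 mL/min rising to 480 mL/min, or 20 to 24 mL/kg/min. This is an increase of 80 mL/min, or 20%, attributable to flow, with the values identified as PRAM-derived estimates.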